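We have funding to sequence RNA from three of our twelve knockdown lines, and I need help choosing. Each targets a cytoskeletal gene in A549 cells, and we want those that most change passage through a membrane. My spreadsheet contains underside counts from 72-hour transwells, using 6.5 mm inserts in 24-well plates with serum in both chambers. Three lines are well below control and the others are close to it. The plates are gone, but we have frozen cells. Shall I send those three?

Rerun the assay before spending the money. Your spreadsheet ranks only cells retained on the membrane. Over three days in serum, others can cross and fall into the well, so your three hits might simply grip poorly, while an apparently inactive knockdown might send many more cells through. No correction factor can recover the discarded information.

1. Repeat all twelve lines and the control with matched serum, harvesting separate wells on days one, two, and three.
2. Count the undersides, the viable cells pelleted from the lower medium, and about eight random fields on each ethanol-fixed floor.
3. Multiply cell densities by 0.33 cm² for membranes and 1.9 cm² for floors.
4. Rank the lines by how far the sum of underside, floor, and floating cells departs from control. Treat lines with fewer underside cells but a normal sum as anchoring candidates.
5. Confirm the leaders with viability checks and mitomycin C titrated to arrest division without killing.

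Sequence the three strongest that hold up, and test wound closure before describing them as motility genes.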